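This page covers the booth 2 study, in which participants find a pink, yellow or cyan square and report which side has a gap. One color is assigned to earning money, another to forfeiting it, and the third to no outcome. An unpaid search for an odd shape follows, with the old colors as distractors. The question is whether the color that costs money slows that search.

1. Set errors and timeouts to zero for all colors. Correct responses yield −10¢ (80%) or +10¢ (20%) for loss, the opposite for gain, and zero for neutral. Expected payoff for a hit minus that for a miss is then −6¢, +6¢ and zero. Charging extra for misses would turn the loss figure positive and reward attending.
2. Say only that winning and losing are possible. Although skipping loss targets pays best, expect just a modest accuracy dip. Verify this in a pilot.
3. On each trial, display the color with the lowest tally of correct responses, settling ties randomly. Otherwise, weak capture could reflect fewer successful selections.
4. Measure test slowing against the trained neutral color, since any former target can distract. Confirm gain capture, contrast gain with loss, and use a Bayes factor for loss versus neutral.
5. Ask why money came and went, and code any reference to color as awareness. Test its interaction with distractor condition. Purposeful withholding predicts loss capture, particularly in aware participants. Finding neither weakens that account without eliminating it.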